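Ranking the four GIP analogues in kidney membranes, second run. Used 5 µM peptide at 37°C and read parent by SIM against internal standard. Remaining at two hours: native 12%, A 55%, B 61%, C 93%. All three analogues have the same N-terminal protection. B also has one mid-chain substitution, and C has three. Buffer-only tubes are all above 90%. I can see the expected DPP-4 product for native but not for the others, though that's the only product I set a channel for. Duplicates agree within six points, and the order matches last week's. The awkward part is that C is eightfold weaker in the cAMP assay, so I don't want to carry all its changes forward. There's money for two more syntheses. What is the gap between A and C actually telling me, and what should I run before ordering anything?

The gap most likely reflects internal cleavage by membrane endopeptidases such as neprilysin, which N-terminal protection won't stop. C's substitutions could block those sites directly or change the conformation. But if C replaces Met14, some of the gap could be oxidation, which parent-only SIM counts as cleavage and buffer-only tubes may not reproduce. B's six-point gain is within your duplicate spread.

Before ordering, I'd run:

- Full-scan LC-MS on A and C at 0, 15, 30, 60 and 120 minutes, using about 20 µM. Early fragments from A that are suppressed in C locate the relevant cuts. If oxidized full-length peptide appears (+16 or +32 Da), monitor it in every sample, add it to parent and rerank.
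- A with and without 10 µM phosphoramidon. Rescue points to neprilysin. Otherwise, try 1 mM phenanthroline for other metallopeptidases.
- A and B in the cAMP assay alongside native, if untested, to locate the potency cost.

If cleavage explains the gap, make A with the single substitution nearest the main cut. Save the second synthesis until you have its stability and potency.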